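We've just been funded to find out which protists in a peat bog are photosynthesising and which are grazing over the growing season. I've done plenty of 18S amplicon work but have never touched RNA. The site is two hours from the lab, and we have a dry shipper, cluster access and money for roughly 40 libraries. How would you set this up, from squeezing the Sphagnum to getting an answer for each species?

I'd use poly(A) metatranscriptomics backed by microscopy, with five plots on seven dates and five libraries reserved for a pilot and repeats.

1. Pilot first, because humic substances are your main obstacle. Sample at a fixed time of day, taking the top 3 to 5 cm of moss.

2. Rinse and squeeze with filtered bog water, since squeezing alone misses many testate amoebae. Pass through 200 to 300 µm mesh, collect on 1.2 to 3 µm filters and freeze in the shipper within 15 minutes.

3. Extract with a soil RNA kit, treat with DNase and aim for at least 100 ng of intact RNA. Test inhibition by RT-qPCR on dilutions.

4. Order stranded libraries at about 50 million 150 bp read pairs each.

5. Remove moss and animal reads, co-assemble with rnaSPAdes, assign taxonomy against EukProt, annotate with Pfam and quantify with Salmon. Translate ciliates with their own genetic codes. Repeat the assignment with a second database, such as PhyloDB plus transcriptomes of bog taxa, because reference gaps look like unexpressed genes and can change a trophic call.

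6. Normalise within each taxon, then track photosynthesis and phagocytosis genes. Treat a seasonal switch as unresolved unless it appears with both databases and fits those genes. Trophic classifiers are largely marine-trained, so check calls against chlorophyll fluorescence and uptake of labelled bacteria.

Expect answers for the abundant taxa, often at genus level, with your 18S helping to name them. If particular large species matter most, picked-cell transcriptomes are better. Watch for Hyalosphenia papilio and Archerella, whose photosynthesis transcripts will be assigned to their algal symbionts.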